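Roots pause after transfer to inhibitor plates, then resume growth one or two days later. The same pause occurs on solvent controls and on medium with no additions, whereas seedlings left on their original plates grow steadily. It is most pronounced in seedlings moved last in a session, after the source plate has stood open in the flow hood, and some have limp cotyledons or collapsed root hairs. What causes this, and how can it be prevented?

The seedlings are almost certainly drying out during transfer. Moving air in the hood can dehydrate a thin root within minutes, which explains the limp cotyledons, collapsed hairs and worse results late in the session. The pause on plain medium rules out the inhibitor and solvent. Handling damage and poor contact with the new agar may contribute, particularly if the first seedlings moved also stall.

1. Keep source and destination plates covered, opening them only for each transfer. Sow across several source plates so that each is finished in about five minutes.
2. Move one seedling at a time, with the plates side by side so that the root is in the air for only a few seconds. A little sterile liquid medium on the source plate keeps roots wet and helps them release.
3. Use moist destination plates, dried only until the surface water has gone, and bring them to growth room temperature first.
4. Lift each seedling by hooking forceps under the cotyledons without squeezing. For Arabidopsis, four or five days old is a convenient age.
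5. Draw the root gently onto the agar so that its whole length, especially the tip, touches the surface. Seal each plate as soon as it is full and return it to its usual orientation.

To confirm the cause, move ten seedlings to plain medium from a freshly opened plate, and another ten after it has stood open for your usual session length. Mark the root tips and compare growth at 24 and 48 hours with undisturbed seedlings. If only the late group pauses, drying is responsible. If both do, check your handling and that the old and new media match.

Should the pause persist, germinate seedlings on sterile nylon mesh laid on the agar and move the whole sheet. Rotate between treatments as you transfer, too, because whichever is always done last will look more inhibitory than it really is.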